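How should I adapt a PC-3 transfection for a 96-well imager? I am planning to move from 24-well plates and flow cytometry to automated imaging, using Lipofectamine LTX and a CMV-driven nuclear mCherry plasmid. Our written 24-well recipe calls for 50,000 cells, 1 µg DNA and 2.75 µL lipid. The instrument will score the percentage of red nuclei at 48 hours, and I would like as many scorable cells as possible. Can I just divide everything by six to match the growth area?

Dividing by six is reasonable for the cells and lipid, but it may carry too much DNA into the new plate. PC-3 responds strongly to foreign DNA. In 24-well plates with LTX and EF1α-GFP, going from 1 µg to 0.1 µg while holding the lipid constant increases positive cells from approximately 40% to 70%. Proportional scaling preserves the high dose per cell. I would expect a low dose to suit you too, but your construct and format differ, so build a check into your first plate.

1. Seed about 8,300 cells per well, with replicate wells for three doses and an untransfected control.
2. Fix the lipid at 0.46 µL per transfected well, which is one sixth of your full volume. It is essential that this stays the same as the DNA goes down.
3. Make three mixes that supply 167, 42 and 17 ng of plasmid per well. These correspond to 1, 0.25 and 0.1 µg in the larger wells, assuming that scaling by area holds. Dilute the plasmid stock and prepare each mix in bulk so that the volumes are easy to pipette.
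4. Do not bring the mixes to equal DNA mass with carrier or empty vector. That would recreate the starting load and lipid-to-DNA ratio, and could wipe out the benefit.
5. Let the complexes form according to the reagent instructions, then add them to the cells. Serum-free medium will do for this step. Handle all doses alike.
6. At 48 hours, add a nuclear counterstain and a viability dye that can be distinguished from mCherry, and image all wells with identical settings.
7. Set the positive threshold from the untransfected wells. Record percent positive, nuclear brightness and live cells per well, because extra positives help only if the imager can score them reliably.

Run your later plates at the dose that delivers the largest number of live, scorable red cells.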